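Cell biologists reasonably assume that the more cytochrome c leaks from damaged mitochondria, the more they will find in the surrounding cytosol. In microglia, the brain's immune cells, that assumption can rank cell lines backwards, probably because some ship more of the protein out in vesicles. As with water in a basin, the level depends on both tap and drain.

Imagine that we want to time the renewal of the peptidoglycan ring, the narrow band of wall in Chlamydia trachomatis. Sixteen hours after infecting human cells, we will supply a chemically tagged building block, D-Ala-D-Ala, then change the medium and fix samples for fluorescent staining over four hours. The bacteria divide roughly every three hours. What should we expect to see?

Once more, a level is being used to gauge a flow. The ring is the basin, as the cytosol was. Incorporation fills it, like mitochondrial leakage, and breakdown empties it, like vesicle shedding. This time the danger is a tap left running. Total fluorescence would then stay flat while each bacterium dims by half per generation, a convincing imitation of durable wall shared among offspring.

That is what happens in Chlamydia, where retained probe outlasts the medium change and keeps being incorporated, even against excess untagged building block. To close the tap, follow the pulse with 125 µM MP265, a reversible inhibitor whose block of labelling you should verify first. Sample from five minutes onward beside untreated cultures, and expect the signal to be mostly gone in half an hour. At one hour, move some wells to medium containing neither drug nor probe. Rings that light up again over the next hour reveal the hidden supply.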